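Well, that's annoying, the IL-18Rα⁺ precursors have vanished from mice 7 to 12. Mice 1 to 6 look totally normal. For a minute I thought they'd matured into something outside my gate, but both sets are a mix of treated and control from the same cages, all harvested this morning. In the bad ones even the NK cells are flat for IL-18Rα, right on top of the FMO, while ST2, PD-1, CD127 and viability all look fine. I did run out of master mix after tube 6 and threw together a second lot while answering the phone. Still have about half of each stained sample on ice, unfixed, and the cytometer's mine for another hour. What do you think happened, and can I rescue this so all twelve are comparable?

You almost certainly left the IL-18Rα antibody out of the second mix. The loss follows the mix exactly, and NK cells, your internal positive control, look just like the FMO. With unfixed cells, you can rescue this within the hour.

Spin down the remainder of 7 to 12 and stain with IL-18Rα alone at the original concentration and cell density. Match the original time and temperature if they fit, typically 20 to 30 minutes on ice, then wash and acquire on unchanged settings. Take 1 to 6 and the FMO through the same steps in buffer alone, so every sample gets one exposure to the antibody and equal handling. Run 7 to 12 first, then as many of 1 to 6 as time allows.

Compare NK cell IL-18Rα intensity between the sets, and glance at every other channel, especially lineage, in case something else was missed. If they match, analyse all twelve together and record the restain. If intensity is offset, compare frequencies with staining batch as a factor, which works because both sets contain treated and control mice. Be cautious with absolute counts after the extra washes.

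If the NK cells stay flat, check the vial and whether a wrong antibody went into the mix, and use only 1 to 6 for IL-18Rα. If time runs out, fix all twelve identically after staining and acquire them together tomorrow.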